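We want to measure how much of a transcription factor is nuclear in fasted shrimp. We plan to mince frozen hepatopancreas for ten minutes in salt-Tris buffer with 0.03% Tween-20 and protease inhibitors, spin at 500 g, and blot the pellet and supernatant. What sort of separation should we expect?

Proteolysis is the natural worry in a digestive organ, but you have inhibitors for that. I would question using a long, strong treatment without knowing when its work is done, since any excess can spoil finished product. DNA origami kept warm after folding, for instance, mostly gains aggregates, probably from completed structures sticking together.

Your finished product appears almost immediately, because this frozen tissue releases nuclei as it thaws in buffer. Tween can then badly degrade them, probably by direct action that inhibitors should not be expected to stop. I would expect leakage into the supernatant, making your factor look less nuclear than it is.

Take the Tween out. Thaw in cold buffer, mince for a minute, pipette for a minute, and strain through 40 µm followed by 20 µm before spinning. The evidence is qualitative and doesn't cover protein retention, so examine the nuclei and blot a soluble nuclear marker, which should stay with the pellet.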